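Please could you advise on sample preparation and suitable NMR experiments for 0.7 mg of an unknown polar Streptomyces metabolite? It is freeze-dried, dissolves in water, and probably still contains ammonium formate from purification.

I would remove most of the formate, then run the sample in D2O in a small-volume tube on the highest-field cryoprobe available. For a metabolite of a few hundred daltons, 0.7 mg is enough for proton-detected 2D work, although some of that weight may be salt.

Redissolve in about 1 mL of water and freeze-dry two or three times, as ammonium formate leaves slowly, then dry once from D2O to reduce the water signal. Keep it cold in solution and reserve a few micrograms for high-resolution MS before the deuterium exchange. Dissolve in 99.96% D2O, using about 180 µL for a 3 mm tube or 280 µL for a matched 5 mm Shigemi, and spin out any particles. Reference externally to keep the sample clean for bioassay.

Run a proton spectrum first, with gentle presaturation if needed. Formate gives a singlet near 8.44 ppm, with its carbon near 171 ppm, and is harmless unless it dwarfs your signals. If it does, desalt on Sephadex G-10 in water, provided your compound is large enough to separate, and keep every fraction.

Next collect COSY, TOCSY with about 80 ms mixing, and multiplicity-edited HSQC, allowing one to a few hours each, followed by an overnight HMBC optimized for 8 Hz. Take carbon shifts from these, since a direct carbon spectrum may be too weak. Add ROESY at about 300 ms for stereochemistry, and repeat the proton spectrum at the end to check for decomposition.

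D2O hides exchangeable protons. If you need amide NH signals to join fragments, rerun in 90% H2O with 10% D2O and water suppression, at pH 4 to 5 if the compound tolerates it. DMSO-d6 can also reveal hydroxyls, but leave it until last because recovery is harder.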